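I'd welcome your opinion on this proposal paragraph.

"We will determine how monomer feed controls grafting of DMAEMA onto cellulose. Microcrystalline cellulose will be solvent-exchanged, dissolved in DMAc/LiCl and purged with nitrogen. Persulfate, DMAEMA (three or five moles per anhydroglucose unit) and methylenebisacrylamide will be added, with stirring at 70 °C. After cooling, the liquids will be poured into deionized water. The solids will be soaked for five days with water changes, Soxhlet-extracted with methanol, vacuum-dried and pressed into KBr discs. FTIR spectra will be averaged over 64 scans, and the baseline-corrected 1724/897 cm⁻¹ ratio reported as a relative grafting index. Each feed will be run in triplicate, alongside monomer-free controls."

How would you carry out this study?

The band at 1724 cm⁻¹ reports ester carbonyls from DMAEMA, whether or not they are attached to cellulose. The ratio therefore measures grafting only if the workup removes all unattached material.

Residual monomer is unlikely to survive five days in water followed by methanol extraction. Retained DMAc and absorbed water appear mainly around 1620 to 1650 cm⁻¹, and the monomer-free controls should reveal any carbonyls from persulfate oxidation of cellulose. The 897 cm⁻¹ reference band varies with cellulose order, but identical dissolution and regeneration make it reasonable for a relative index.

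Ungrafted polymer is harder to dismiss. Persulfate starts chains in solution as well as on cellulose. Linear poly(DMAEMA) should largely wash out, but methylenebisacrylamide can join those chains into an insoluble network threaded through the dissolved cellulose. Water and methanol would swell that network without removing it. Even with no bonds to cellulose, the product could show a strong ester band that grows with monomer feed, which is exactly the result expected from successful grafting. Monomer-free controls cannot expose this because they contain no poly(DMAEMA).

Since the crosslinker is part of the reaction you want to measure, the answer has to lie in the workup. What form does the network take just before precipitation? The product is a liquid, so it has not gelled throughout, and the crosslinked polymer is probably dispersed as microgel. At that point the cellulose is soluble and the gel is not. Adding water destroys that difference by regenerating cellulose around the particles, so any separation must come first.

That argument cannot tell us whether the particles are too fine to sediment or would drag cellulose with them. The few measurements made on this material indicate that they are coarse, roughly 30 µm, and spin down essentially free of cellulose. If they remain, they can inflate the index by about an order of magnitude. A drop under a dark-field microscope should reveal them.

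I would keep the recipe, dilute each cooled liquid fivefold with DMAc/LiCl, spin for 10 minutes at about 1,450 × g and pass the supernatant through a 10–16 µm sintered funnel. Only the clear filtrate would be precipitated to give the index, which remains relative because some fine gel may persist. I would wash, weigh and scan the pellet separately, since a cellulose band there would warn that the soluble fraction is unrepresentative.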